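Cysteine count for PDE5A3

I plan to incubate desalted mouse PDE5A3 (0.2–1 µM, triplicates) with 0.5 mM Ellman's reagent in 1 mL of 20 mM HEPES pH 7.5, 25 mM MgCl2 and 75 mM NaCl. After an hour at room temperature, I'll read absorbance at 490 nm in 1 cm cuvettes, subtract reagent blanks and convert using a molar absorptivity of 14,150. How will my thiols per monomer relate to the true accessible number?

It helps to put numbers on the reaction first. Suppose, for illustration, that each monomer has ten accessible cysteines. Your samples would contain 2 to 10 µM thiol against 500 µM Ellman's reagent, at least a fiftyfold excess, so the reagent won't run out. Exposed thiols generally react within seconds to minutes at pH 7.5, so an hour is ample, and your blank covers slow reagent hydrolysis.

The difficulty is in converting colour to concentration. The value of 14,150 per molar per centimetre belongs to the TNB product at its peak, 412 nm. At 490 nm you are far down the tail of that band, where absorptivity is, as a rough estimate, a tenth of the peak or less. Subtracting a blank cannot correct this mismatch.

Signal size then becomes a problem too. Those 2 to 10 µM of TNB would give absorbances of about 0.028 to 0.14 at 412 nm, but only around 0.003 to 0.014, or less, at 490 nm. Cuvette differences, drift and slight protein turbidity can each contribute a few thousandths, so even the correct coefficient for 490 nm would leave you with a poor measurement.

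As written, your thiols per monomer will come out far below the true accessible number, by roughly tenfold or more. Ten real thiols would look like about one or fewer, and the most dilute samples may be indistinguishable from the blank. Read at 412 nm, subtract both reagent and protein-only blanks, and divide by 14,150 and the molar monomer concentration. Favour the upper end of your protein range, and check the conversion with fresh cysteine standards in the same buffer. If you are limited to a 490 nm filter, you will need standards read at that wavelength and considerably more protein.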